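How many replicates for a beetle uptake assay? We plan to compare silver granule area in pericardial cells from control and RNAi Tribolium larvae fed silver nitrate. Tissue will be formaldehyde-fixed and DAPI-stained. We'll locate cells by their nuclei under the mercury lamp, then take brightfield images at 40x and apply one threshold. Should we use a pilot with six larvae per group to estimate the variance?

Best answer: Before estimating variance, notice that finding a specimen may change the property you measure. When a deposit responds to light, search time becomes an unrecorded treatment. Replication can average out random differences in it, but cannot remove a consistent difference between groups.

If your RNAi cells are harder to find or focus, they will get more UV. More of their granules might cross the threshold, masking reduced uptake, and the pilot's scatter would partly reflect your searching.

I suspect this because silver inclusions in fixed fruit fly garland cells can be yellowish, and become permanently brown after some 10 seconds of mercury illumination through a DAPI filter. The chemistry is probably reduction to metal.

Check your beetles first by imaging spare tissue after 0, 5, 10, 20 and 40 seconds of total exposure. Silver-free tissue should stay free of brown granules. If darkening occurs, adopt the shortest exposure that reaches a plateau. Then run your pilot by finding cells in brightfield, giving each field that same timed dose, and only afterwards taking the photograph. Calculate replicate numbers from those images.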